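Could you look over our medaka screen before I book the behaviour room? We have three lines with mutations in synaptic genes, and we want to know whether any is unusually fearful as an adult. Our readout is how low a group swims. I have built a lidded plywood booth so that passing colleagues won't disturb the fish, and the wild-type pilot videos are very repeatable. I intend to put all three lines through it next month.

Book enough time to film every line outside the booth as well. A mutant that overreacts to exposure may have nothing to react to under a lid. In zebrafish, enclosure can erase severe bottom-dwelling while bringing other mutants to the surface, with wild types barely changing. Your repeatable pilot therefore cannot tell you that the booth is safe.

Assign fresh shoals of ten from each genotype either to the booth, lined in black and lit from above, or to an uncovered table with a wide view of the room. Keep the tank, water level and, as far as possible, brightness constant. Set shoal numbers from your pilot variance.

After five minutes of settling, record ten minutes and score the top, middle and bottom thirds. Treating each shoal as one observation, subtract the wild-type mean from the mutant mean in each location, then test the difference between those differences. Drop a line only when its intervals rule out a worthwhile effect in both.

The zebrafish evidence is narrow and may not transfer to medaka, so add single-fish novel tank tests as a check.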